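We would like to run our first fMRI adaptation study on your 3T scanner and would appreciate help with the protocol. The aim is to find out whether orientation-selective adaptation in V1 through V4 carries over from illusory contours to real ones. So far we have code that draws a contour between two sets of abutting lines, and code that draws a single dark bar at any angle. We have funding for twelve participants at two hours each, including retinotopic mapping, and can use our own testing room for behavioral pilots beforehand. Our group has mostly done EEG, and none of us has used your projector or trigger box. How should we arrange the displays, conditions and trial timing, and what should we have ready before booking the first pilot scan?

I'd use an event-related design with top-up adaptation, but pilot the transfer behaviorally first. Illusory adaptors often have little effect on a solitary bar, partly because changing the background weakens aftereffects. So adapt your code to draw thin dark lines at the illusory contours' positions, over the same inducers with the offsets removed, placed midway between the adaptor's lines. Pilot this against plain gray, with faint and black test lines and a baseline for each display. The perceptual benefit may not carry over to BOLD, but a null on gray alone would be hard to interpret.

Use an annulus from about 1.5 to 6 degrees, with contours at 45 or 135 degrees. Keep inducers horizontal or vertical, so they favor neither test, and jitter their positions. Cross illusory and real tests with parallel and orthogonal orientations, adding 20 percent blanks. Transfer means a smaller response to parallel than orthogonal real tests, while illusory tests confirm adaptation.

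Adapt for 60 seconds, then repeat a 4 second top-up, 0.5 to 1.5 second gap, 0.5 second test and 1 second blank, with a demanding fixation task throughout. Try 2 mm voxels and a 1.5 second TR. Split the time into two sessions, one per adaptor orientation, each with six 6 minute runs, sharing anatomy, retinotopy and a localizer between them. If pilot effects are weak, switch to blocks for power.

Before booking, have ethics approval, MR safety training, a working analysis and code that logs every trigger. Ask for bench time to check trigger codes, buttons, visible field and projector gamma and focus, since blur can turn abutting line ends into a real edge. Budget two pilot scans, including real adaptors as a positive control.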